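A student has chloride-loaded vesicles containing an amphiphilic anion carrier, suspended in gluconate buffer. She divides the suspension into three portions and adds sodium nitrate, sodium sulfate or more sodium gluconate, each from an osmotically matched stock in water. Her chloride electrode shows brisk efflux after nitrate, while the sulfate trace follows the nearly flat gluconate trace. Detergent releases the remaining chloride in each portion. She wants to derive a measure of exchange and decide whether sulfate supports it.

Normalise each trace to its releasable chloride, then subtract the gluconate control. To see why, let C0 be the initial external chloride concentration and Cd the concentration after detergent. When a fraction f has escaped, the calibrated electrode reports C(t) = C0 + f(Cd − C0). Rearranging gives f = (C(t) − C0)/(Cd − C0).

Sustained efflux requires charge balance, which an incoming anion supplies. The gluconate portion measures background loss, so while that loss is small, exchange supported by anion X is approximately f(X) − f(gluconate). Evaluate this at one time, such as 270 seconds, and estimate its uncertainty from replicates.

A negative from a water stock can mislead when the added substance is a self-associating amphiphile, whose activity may depend on delivery. Evidence on that is mixed, and a parallel DMSO stock is the check. Here the water stocks contain only simple salts, and every portion already holds the same working carrier. No solvent retest is needed. She can conclude that sulfate supports no detectable exchange under these conditions.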